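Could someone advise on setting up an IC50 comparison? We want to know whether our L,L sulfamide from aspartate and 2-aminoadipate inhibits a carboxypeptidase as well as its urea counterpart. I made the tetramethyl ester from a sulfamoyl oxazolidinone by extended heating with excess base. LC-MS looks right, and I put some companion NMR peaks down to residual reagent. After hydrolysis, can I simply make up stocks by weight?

Establish the ester's diastereomer ratio before you hydrolyse or weigh anything. Your conditions can scramble the α-centres, giving companion peaks with no change in mass. Stocks made by weight would then overstate the L,L concentration. With full racemization, only about a quarter is L,L, so potency could look fourfold weaker if the other isomers are inactive. Their activity is unknown, so you cannot simply correct the IC50.

Integrate separated methoxy signals or run HPLC, verifying resolution with added D-aspartate analogue. Detecting the D,D enantiomer takes chiral HPLC.

Should you find a mixture, resynthesize through the sulfamoyl chloride. Treat one ester hydrochloride in acetonitrile with sulfuryl chloride (3.3 equivalents, no base, 60 °C to reflux, 24 hours, gas trap). Evaporate, extract into ether, filter and concentrate. Add the second hydrochloride (1.1 equivalents) in dichloromethane, cool on ice and finish with triethylamine (about 2.1 equivalents for full neutralization). Work up after half an hour at room temperature and chromatograph. Hot base remains only the suspected cause, so verify this batch as well, and again after hydrolysis.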